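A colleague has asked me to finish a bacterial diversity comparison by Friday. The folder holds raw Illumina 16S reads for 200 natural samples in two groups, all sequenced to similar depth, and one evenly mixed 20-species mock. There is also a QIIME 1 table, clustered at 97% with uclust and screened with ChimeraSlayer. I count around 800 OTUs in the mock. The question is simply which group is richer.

My first impulse is to turn up the minimum abundance until 800 becomes 20. But each mock species makes up roughly 5% of its library, while many real taxa sit far lower. I could get a perfect control and flatten the difference I'm looking for.

So I'll clear out PhiX and other off-target reads before clustering, drop singletons and doubletons, and try 0.00005 × total reads. Even that needs watching. With 200 samples, an OTU confined to one needs 200 × 0.005%, or 1%, of its reads. I'll hide the groups, list per-sample counts at neighbouring cutoffs, and go lower if convincing, locally common OTUs vanish.

What if the mock still has a hundred? Then I need to fix the processing. ChimeraSlayer can miss chimeras with similar or multiple parents, so I'll align the extras to the references piece by piece. Matches to other libraries would point towards contamination. I'll replace uclust with UPARSE, which usually leaves far fewer artefacts, and verify all 20 members.

Only then will I rarefy and see whether one group stays richer across cutoffs.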